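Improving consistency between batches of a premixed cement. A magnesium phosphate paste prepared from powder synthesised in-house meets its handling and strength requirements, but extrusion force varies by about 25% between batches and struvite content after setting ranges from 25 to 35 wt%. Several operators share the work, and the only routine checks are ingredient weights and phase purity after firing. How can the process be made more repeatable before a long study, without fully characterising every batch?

Start by controlling particle size, the likeliest source of both variations. It affects flow and setting, and neither current check detects it. In glycerol pastes, a modest share of fines eases extrusion, but fines also favour dittmarite over struvite, probably by restricting water entry. Fix the mill load, media, speed, time and sieve, then measure each lot by laser diffraction in isopropanol, aiming for a median within about 10% of a good batch and a similar fraction of fines.

Moisture comes next, since glycerol absorbs water, which thins the paste but can start it reacting. Use small sealed bottles and desiccated powders, and grind and sieve the ammonium salt consistently. Also fix the furnace load and position, because equally pure cakes can differ in hardness.

To locate the variation, have two operators each make duplicate pastes from a high-force and a low-force powder lot. Differences that follow the lot implicate firing or milling, while those that follow the operator call for a timed mixing procedure. Repeat the measurements on one paste too, as XRD can scatter by a few wt% and a 3 °C shift changes glycerol viscosity by over 20%.

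For the study, blend enough powder for the whole programme plus 30%, and store it in sealed portions. Each paste then needs only three extrusions at fixed temperature, speed and age, with provisional limits of ±10%. Keep a sample for XRD if it fails. If pooling is impractical, spread each lot across all study groups.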